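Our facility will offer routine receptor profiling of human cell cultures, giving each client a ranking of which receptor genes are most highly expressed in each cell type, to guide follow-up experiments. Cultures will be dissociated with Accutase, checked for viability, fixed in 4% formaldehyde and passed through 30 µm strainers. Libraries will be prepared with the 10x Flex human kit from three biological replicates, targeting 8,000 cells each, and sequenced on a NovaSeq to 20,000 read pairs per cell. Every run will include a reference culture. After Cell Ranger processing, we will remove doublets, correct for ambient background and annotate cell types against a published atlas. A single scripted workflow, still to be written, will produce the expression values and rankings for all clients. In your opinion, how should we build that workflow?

Before we script anything, let's look at what a ranking compares. The usual single-cell workflow normalises counts, averages them by cell type and sorts the genes. Sorting assumes that a transcript of one gene is about as likely to be counted as a transcript of another. That is only approximate with poly(A) capture, and Flex counts something different, namely ligated probe pairs. Most genes have about three pairs, but the number varies, and pairs differ in hybridisation, ligation and access to fixed RNA. Some receptor genes have no usable probes at all.

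Those gene-specific factors largely cancel when we compare one receptor across cell types. They remain when we compare different receptors within a cell type, which is exactly what clients will receive. A less abundant receptor with efficient probes could consistently outrank a more abundant one. Library-size normalisation won't fix this, and dividing by probe number leaves the efficiency differences. The reference culture will reveal drift, but it will reproduce the same bias in every run unless we measure it independently.

The other concerns look smaller. Accutase can clip surface proteins, but we are measuring RNA, and prompt fixation limits handling responses. The sequencing depth is modest for individual cells, yet pooling within cell types should serve for highly expressed receptors. Doublets and ambient RNA are already addressed.

I am confident that sorting uncorrected counts risks misleading rankings, although I cannot say how many top positions would change. I would sum counts by cell type and replicate, normalise for depth, and build in two precautions. First, we should estimate gene-specific correction factors from matched Flex and length-corrected bulk RNA sequencing of several cultures spanning the receptors, check them on a held-out culture, and report broad abundance tiers. Second, we should leave unranked any receptor that cannot be calibrated, giving only its comparison across cell types, and label those without probes as unmeasured so that clients never read them as absent.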